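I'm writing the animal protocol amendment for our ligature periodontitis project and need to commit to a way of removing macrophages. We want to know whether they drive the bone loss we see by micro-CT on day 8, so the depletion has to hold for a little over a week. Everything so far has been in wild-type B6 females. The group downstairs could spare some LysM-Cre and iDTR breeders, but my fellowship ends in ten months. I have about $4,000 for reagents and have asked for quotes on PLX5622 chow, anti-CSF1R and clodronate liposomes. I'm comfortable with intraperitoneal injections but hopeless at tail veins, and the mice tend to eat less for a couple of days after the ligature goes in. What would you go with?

I'd use intraperitoneal anti-CSF1R (clone AFS98) in your wild-type females, because dosing won't depend on appetite. A reasonable starting regimen is 400 to 500 µg three times weekly, from a week before ligation through day 8, with rat IgG2a controls. That is roughly 3 to 3.5 mg per mouse, so get quotes for 50 mg of each.

The main catch is that osteoclasts also need CSF1R, so reduced bone loss won't by itself prove that macrophages drive it. Include TRAP staining and unligated contralateral molars, and frame the result as dependence on CSF1R-dependent cells. PLX5622 and clodronate also affect osteoclasts.

Pilot three mice per group per time point, checking gingival macrophages at ligation and day 8. Use CD64 and F4/80, since treatment interferes with CD115 staining, and count monocytes and neutrophils too. Count Langerhans cells separately using EpCAM or Langerin, since they can share those markers and also need CSF1R. In Candida-infected tongue, a short course can remove them while largely sparing macrophage-like cells, though a longer course in gingiva may behave differently.

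Write PLX5622 chow (1,200 ppm, starting one to two weeks ahead) into the amendment as your fallback, along with an antibody dose range, softened food and daily weights after ligation. Its weakness is that intake dips just as inflammation starts. I'd skip clodronate, which depletes gingiva unreliably by the intraperitoneal route. The LysM-Cre/iDTR cross would take at least three to four months to supply a cohort, and also targets neutrophils.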